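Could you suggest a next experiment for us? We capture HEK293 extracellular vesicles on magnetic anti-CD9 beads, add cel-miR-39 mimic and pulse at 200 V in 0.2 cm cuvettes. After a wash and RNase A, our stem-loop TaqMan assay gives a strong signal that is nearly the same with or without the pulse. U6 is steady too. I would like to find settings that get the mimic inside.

You may already be getting it inside. The beads themselves retain mimic through washing and digestion, often enough to swamp the loaded fraction. Extra RNase does little and extra washes cost vesicles, so the key change comes before cargo addition.

Take up your washed EV-beads in half the final volume of electroporation buffer. Add poly(A) carrier to 25 µg/mL and wait 5 minutes at room temperature. It can stay in with your assay. Top up the buffer and add mimic to 10 ng/µL.

Next, run 0, 200 and 600 V, which give 0, 1 and 3 kV/cm. I expect the highest to load best, but keep pulses short and check buffer alone for arcing. Move samples promptly into 5 mM EDTA and ice them for 45 minutes. Wash once with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature.

These conditions are not widely validated. Include an unblocked, unpulsed tube to see whether background falls, and verify encapsulation with detergent plus nuclease.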